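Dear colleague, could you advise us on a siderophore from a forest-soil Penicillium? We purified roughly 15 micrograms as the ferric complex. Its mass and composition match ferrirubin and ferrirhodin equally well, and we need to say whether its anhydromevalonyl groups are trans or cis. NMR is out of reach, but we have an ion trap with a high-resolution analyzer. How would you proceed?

These isomers fragment alike as iron complexes but differently as free ligands. Strip a portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), extract five times with chloroform, and desalt the aqueous layer on C18. Then fragment the protonated ligand, m/z 958.47, at about 35% normalized collision energy.

Call it trans if it strongly loses internal hydroxyornithine (130.074 Da) while retaining every acyl group. Call it cis if successive acyl losses of 112.052 Da dominate. Measure accurately, because cis also weakly loses acyl plus water (130.063 Da). Precedents are few, so check ambiguous spectra against standards.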